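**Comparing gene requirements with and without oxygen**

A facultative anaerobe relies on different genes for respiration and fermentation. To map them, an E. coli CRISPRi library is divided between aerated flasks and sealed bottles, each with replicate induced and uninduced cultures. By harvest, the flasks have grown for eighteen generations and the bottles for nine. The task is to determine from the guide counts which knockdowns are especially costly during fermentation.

Begin by plotting every guide's aerobic log2 fold change against its anaerobic one, because genes must be judged against this library-wide trend. Dividing by generations is justified only by a straight trend with slope 18/9. When depletion levels off, division makes ordinary essential genes seem fermentation-specific, however many replicates agree.

For any other trend, compute strain doublings, n = m + log2((x + 0.5)/b). Here m is culture generations, x is induced counts per million, and b is the corresponding uninduced average. Omit guides with weak coverage. Normalize all induced samples jointly by cyclic LOESS, using `normalizeBetweenArrays(N, method="cyclicloess")` in limma. The adjusted doublings, n*, yield new counts, b × 2^(n* − m), which are scaled to the original sequencing depth, rounded and joined to the untouched uninduced counts.

Fit `~ condition * exposure` in DESeq2 and test the interaction against an effect threshold. Use generations of induction if the replotted slope is two, but a binary indicator if it is near one.

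The approach lacks benchmarking and can remove true global differences. Single-mutant growth rates provide the check.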